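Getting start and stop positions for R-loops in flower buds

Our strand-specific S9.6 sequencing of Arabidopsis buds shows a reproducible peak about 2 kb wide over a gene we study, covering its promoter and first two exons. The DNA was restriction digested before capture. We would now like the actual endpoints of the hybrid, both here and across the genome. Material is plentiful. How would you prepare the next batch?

Most people would reach for S1 nuclease, since restriction fragments overhang the hybrid and S1 cuts readily opposite nicks. However, it can put boundaries in the wrong place and reproduce known peaks poorly, and a brief digest is no assured cure. It may attack the hybrid, though that is unproven.

Choose mung bean nuclease, which strips off the displaced strand and cuts where hybrid meets duplex while leaving the hybrid largely undamaged. Use 5 U in a 100 µl reaction at 37 °C overnight. That amount applies to TaKaRa enzyme, so titrate around it if you change supplier or DNA load.

Follow with phenol-chloroform extraction, sonication to roughly 250 bp, S9.6 capture and a single-stranded DNA library. Sonication scatters ends randomly, so call boundaries where read starts accumulate.

RNase H pretreatment should abolish the signal. Compared with a parallel restriction library, peaks should keep their loci and strands, usually narrow, and end near restriction sites much less often. Support for near-nucleotide accuracy is limited, so test a synthetic half R-loop too. Your genomic endpoints will still be averages across cells.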